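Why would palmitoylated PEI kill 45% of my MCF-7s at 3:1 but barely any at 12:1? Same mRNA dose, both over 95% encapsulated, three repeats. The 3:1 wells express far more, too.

My best bet is that the 3:1 complexes aggregate and settle onto the cells, giving a large local dose of RNA and membrane-disrupting polymer. Keeping particles dispersed can take more polymer than binding the RNA, so they can clump despite near-complete encapsulation and a strongly positive zeta potential. Free PEI would kill more at 12:1, so it's an unlikely culprit.

Alternatively, 12:1 may hold RNA too tightly to release, while the extra cytosolic mRNA at 3:1 triggers innate sensing, especially if it's unmodified or contains double-stranded RNA. The encoded protein may itself be toxic.

Size both preparations after your usual complexation time and after 30 to 60 minutes in medium, and look for specks on the cells. If 3:1 approaches a micron, remake it at about pH 5.4 to protonate more amines, with a buffer-only control. Smaller particles and better survival at the same dose implicate aggregation, though pH can change more than size.

If both are small, compare your RNA at 3:1 with a purified, N1-methylpseudouridine-modified control reporter, including polymer-only wells. Rescue points to your RNA or its product, while similar killing points to the particles.

Also try 5:1 and 8:1 at full dose, plus 3:1 at half and quarter dose. If it is aggregation, I'd raise the ratio first, since acidic mixing can cost more expression, and take the lowest dispersed ratio that expresses enough. It also helps to form complexes in low-salt buffer, use them promptly and change the medium after four hours.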